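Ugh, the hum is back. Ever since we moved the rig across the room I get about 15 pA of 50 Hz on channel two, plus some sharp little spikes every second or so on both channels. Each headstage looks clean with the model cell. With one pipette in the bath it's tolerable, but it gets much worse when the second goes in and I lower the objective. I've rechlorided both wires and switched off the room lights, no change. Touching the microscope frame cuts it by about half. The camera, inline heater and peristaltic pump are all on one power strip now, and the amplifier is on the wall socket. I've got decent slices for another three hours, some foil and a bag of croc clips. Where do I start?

Start by grounding the microscope, since your touch suggests it's floating. The spikes are probably the pump. Watch the noise with both pipettes in and the objective down.

1. Clip bare metal on the frame, objective holder and manipulators to the amplifier's signal ground, one lead each.
2. Stop the pump briefly. If the spikes vanish, ground its case and add drip chambers, or use gravity feed and suction.
3. Unplug the camera, then the heater. Move any offender's cables away from channel two, and try the amplifier on the same wall outlet as the strip.
4. If hum remains, check that both headstages share one bath reference, then shield channel two with grounded foil, clear of the holder.

Give it 20 minutes, then record, on channel one alone if necessary.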